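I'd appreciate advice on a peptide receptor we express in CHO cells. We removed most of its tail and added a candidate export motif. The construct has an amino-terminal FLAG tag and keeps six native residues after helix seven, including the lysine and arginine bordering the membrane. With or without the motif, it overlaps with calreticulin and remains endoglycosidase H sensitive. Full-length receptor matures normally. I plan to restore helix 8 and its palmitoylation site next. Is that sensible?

The lysine and arginine in your six-residue stub are the important detail. When a receptor is cut flush with its last helix, losing those charges can impair helix seating and make a working motif seem dead. Your construct already has its basic flank, so that explanation does not apply, and moving on to larger elements is right.

Restore helix 8 first without and then with its palmitoylation site, making each version with and without the motif. Leave the FLAG tag where it is. Run your current truncations and the full-length receptor alongside, and measure surface signal relative to total expression in independent transfections. Follow maturation by endoglycosidase H resistance, using PNGase F to mark the fully deglycosylated band.

If an extension permits export only when the motif is present, both contribute. If it works equally well alone, the motif is unnecessary in that context. If nothing rescues, examine folding and the remaining tail for other export requirements. You can already report that the motif does not drive export of this particular truncation.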